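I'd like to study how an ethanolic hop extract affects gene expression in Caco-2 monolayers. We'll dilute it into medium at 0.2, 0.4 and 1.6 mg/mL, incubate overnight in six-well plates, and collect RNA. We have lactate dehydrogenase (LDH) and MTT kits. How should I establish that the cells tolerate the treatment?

Notice that you're moving hydrophobic material into water across a wide range of concentrations. Material that clumps can show less of itself when there is more of it. In magnetic resonance spectra, a folded protein's core signals disappear as it aggregates, so it looks unfolded. Your strongest dose might similarly conceal the extract's harshness, and you could mistake injury at weaker doses for gene regulation.

Ethanolic extracts can give bell-shaped LDH curves, possibly because high doses precipitate, so test each working dose. Run twofold steps from 0.025 to 1.6 mg/mL at constant ethanol, with vehicle and full-lysis controls. Use the full overnight exposure, since longer contact can lower the damaging dose. Look for precipitation as absorbance lost on spinning cell-free mixtures. Keep only doses below the first that exceeds 10% release, however reassuring MTT looks.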